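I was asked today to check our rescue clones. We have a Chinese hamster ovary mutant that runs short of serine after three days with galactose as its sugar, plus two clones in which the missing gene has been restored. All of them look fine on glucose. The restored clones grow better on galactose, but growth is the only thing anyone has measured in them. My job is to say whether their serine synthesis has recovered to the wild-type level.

To distinguish partial from full recovery, I need plenty of label in 3-phosphoglycerate (3-PG). Glutamine won't supply that even over days, and galactose is slow to enter glycolysis. Growing the cells on labeled glucose would remove the very difference I'm testing.

But the growth sugar and the tracer can differ. Three days on galactose sets up the defect, and a few minutes of glucose should reveal it before it fades.

So I'll adapt all four lines, pilot the smallest dose of [U-¹³C₆]glucose that labels 3-PG well, and pipette it into the medium they are already sitting in. I'll quench three wells per line at 10 minutes and three more at 30. My readout is M+3 over total M+0 through M+3, corrected for natural abundance. Provided 3-PG labels comparably, recovery means phosphoserine and serine fractions approaching wild type.

There isn't much evidence behind this design, so the uncorrected mutant is my check. If it labels normally despite depleted unpulsed pools, glucose may be reversing the defect, and I can't call the clones rescued.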